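# When an uptake mutant fails to induce a regulon in the host

## Does low expression mean the nutrient controls that regulon?

Not by itself. In primary human macrophages, *Staphylococcus aureus* lacking the branched-chain amino acid transporter BrnQ1 under-expresses the Fur iron regulon at ten hours. Amino acid shortage leaves it broadly unable to induce genes, and removing the Fur repressor does not restore expression of its target *isdB*. An unrelated reporter responds at one hour but stays at background at ten.

Ribosomal protein, translation factor and stringent-response transcripts still match wild type, so they cannot exclude a general defect.

## How do I check for a general defect?

Give both strains an unrelated inducible fluorescent reporter, confirmed in culture. Induce inside the host, early and at your RNA-seq time point. If both respond late, investigate specific regulation or local environment. If only the mutant loses its early response, treat the defect as general. If wild type fails or the mutant never responds, troubleshoot before interpreting.

A workable macrophage protocol uses anhydrotetracycline-inducible Cerulean. Add 300 ng/mL inducer or vehicle for two hours, starting at one or ten hours in separate wells. Fix, permeabilize and stain all bacteria with 1 µg/mL BODIPY FL vancomycin for 20 minutes. Image at least ten fields per sample and divide reporter-positive bacteria by all stained bacteria. Expect only about one in ten wild-type cells to respond, so compare against time-matched wild type and vehicle.

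As a follow-up, you can inactivate the regulon's repressor in both backgrounds. If the double mutant's target transcript rises in culture but stays low in the host, that repressor does not explain the defect.

## Are the unresponsive bacteria dormant?

A few percent survive for weeks and can regrow, but whether most unresponsive cells are dormant or dying is not established. Expect to lose over 90% of culturable mutant bacteria by 24 hours. Dead cells also stay dark, so plate parallel wells. Steady counts favor dormancy, while falling counts leave death open.

Complementing the transporter restores iron-gene expression and growth. Supplying 1 mM each of isoleucine, leucine and valine from 24 hours before infection onward raises *isdB* expression and restores growth. Neither rescue demonstrates a specific regulatory link or recovery after shutdown.

## When can I pursue a specific regulatory link?

The general defect occurs in strain JE2 inside primary human macrophages. It is not established for other transporters, other species or animals. Seeking a regulator is reasonable where the mutant still induces unrelated genes, as this one does in rich broth.

Pursue the link once your mutant responds in the host at the RNA-seq time point. If you cannot run the check, report only reduced expression of the regulon.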